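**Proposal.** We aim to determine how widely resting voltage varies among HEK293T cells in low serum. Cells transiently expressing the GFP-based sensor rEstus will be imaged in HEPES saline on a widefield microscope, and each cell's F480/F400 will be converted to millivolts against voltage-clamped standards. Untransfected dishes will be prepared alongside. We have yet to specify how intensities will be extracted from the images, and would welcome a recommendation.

**Review.** Most readers will worry about uneven expression after transient transfection, but overall sensor abundance cancels in your ratio.

My concern is that a signal with more than one possible origin is to be translated into a single property. Whatever else moves that signal will then be reported as that property. In infrared work on triarylamine amides, loss of one band is read as hydrogen bonding, yet light-generated radicals also diminish it, probably by associating with neutral molecules, and bonding is overestimated.

Your vulnerable quantity is F400. Sensor in internal structures, presumably acidic endosomes and Golgi, can contribute substantially there while the interior looks empty at 480 nm. It is insensitive to surface voltage, and because rEstus signals depolarization by a lower ratio, cells rich in it would look depolarized. Whole-cell measurements would mix differences in sensor location into the very variation you want to report.

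Please specify that both intensities will come solely from plasma membrane pixels. Your untransfected dishes measure autofluorescence and cannot account for internal sensor. Define a band as wide as the visible rim at 480 nm, check it against the 400 nm image, and erase any part contacting a spot. Subtract each channel's background, divide the means from that one selection, and process the standards identically.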